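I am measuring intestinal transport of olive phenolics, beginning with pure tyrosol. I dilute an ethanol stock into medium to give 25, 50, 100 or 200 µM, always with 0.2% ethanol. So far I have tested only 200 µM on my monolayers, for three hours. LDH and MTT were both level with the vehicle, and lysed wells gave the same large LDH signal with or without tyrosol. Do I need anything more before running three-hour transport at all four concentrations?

You have enough to proceed. The case in which a top-dose check cannot be trusted is a crude ethanolic extract whose hydrophobic constituents come out of solution in medium. There, the amount added need not track what the cells receive, and a weaker mixture can cause leakage that the strongest does not.

You are dosing a single pure compound. Tyrosol at 200 µM is far below its solubility in water, and it brings no accompanying plant material that could precipitate. Using ethanol for the stock does not change that. Your lower concentrations really are lower exposures, so an extended tolerance series is unnecessary.

Run the four concentrations for three hours, holding ethanol at 0.2% and including vehicle and fully lysed wells. At the end, sample the medium for your ordinary integrity check and calculate percentage LDH release as 100 × (treated − vehicle) / (lysis − vehicle). Exclude any monolayer above your preset limit, for which 10% is a reasonable choice, and analyse transport as usual.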